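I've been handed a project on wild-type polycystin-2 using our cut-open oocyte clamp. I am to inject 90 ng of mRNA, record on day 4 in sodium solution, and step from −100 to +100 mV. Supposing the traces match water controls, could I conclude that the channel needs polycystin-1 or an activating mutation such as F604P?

I would be inferring inability from one observation, scheduled by habits formed on faster proteins. A long lag would leave exactly the same evidence. Slow isolates of the cattle bacterium Campylobacter fetus get classed as unable to make hydrogen sulfide at three days, though they darken the test strip by five.

My flat trace could be that undarkened strip, and I might invent a requirement that the channel doesn't have. With two-electrode clamp, 90 ng of wild type alone is undetectable at days 3–5 and measurable at day 7, perhaps owing to slow surface build-up. Moving to F604P wouldn't clarify the partner's role either, because polycystin-1 decreases its inward current while roughly doubling wild-type current.

I suspect the same delay on our rig, but it samples only part of the membrane, so detection needs checking. I'll inject 90 ng with plenty of spares and wait seven days. I'll first confirm current by two-electrode clamp against same-age water controls, then take that batch to the cut-open chamber.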